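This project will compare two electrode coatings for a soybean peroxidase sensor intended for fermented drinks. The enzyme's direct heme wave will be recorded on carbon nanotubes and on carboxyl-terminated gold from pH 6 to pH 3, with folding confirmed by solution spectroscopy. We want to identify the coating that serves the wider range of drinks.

Determine each coating's usable pH range separately, testing pH 3 last. Folded proteins can lose their electrode signal, as AcoP largely does on graphite at pH 3.5 and below. Its failure to recover at 4.8 is not firmly documented, and whether peroxidase suffers similarly is an open question. After each exposure, follow the initially stable wave over time in the starting buffer against an equally handled, constant-pH control. Reuse only films that match it, and otherwise step down gradually with new ones. Select the coating with the wider stable range.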